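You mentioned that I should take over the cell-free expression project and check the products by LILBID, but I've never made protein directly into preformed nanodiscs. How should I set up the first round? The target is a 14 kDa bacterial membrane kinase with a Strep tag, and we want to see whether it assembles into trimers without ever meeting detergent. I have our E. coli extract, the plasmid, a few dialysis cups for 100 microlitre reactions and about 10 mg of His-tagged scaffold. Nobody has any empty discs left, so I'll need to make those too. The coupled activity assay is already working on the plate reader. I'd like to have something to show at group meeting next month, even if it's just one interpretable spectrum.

I'd make DMPG discs, express into them overnight and purify through the Strep tag. Anionic lipid usually suits cell-free insertion, and DMPG also tends to leave fewer lipids on the scaffold in LILBID, narrowing its peaks. DMPC is a good second choice, though its peaks may be broader.

- In week one, mix half your scaffold with cholate-solubilised lipid, at about 1:80 for MSP1D1 or 1:110 for MSP1E3D1. Dialyse near 25 °C for two to three days with several changes, since your claim depends on removing the cholate. Check by SEC and concentrate to 300 to 500 µM discs.
- In week two, run reactions with 20, 40 and 80 µM discs, plus one without, at 30 °C against about 1.5 mL of feeding mix. Use your extract's established magnesium optimum.
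- Spin, then compare pellet and supernatant on a gel. If most kinase precipitates, add more discs or switch lipid.
- Purify on Strep-Tactin and assay the eluate, because extract ATPases interfere with coupled assays.
- In week three, pool two or three of the best reactions, desalt twice into 100 mM ammonium acetate and aim for 20 µL at 10 to 20 µM.

Run a laser series alongside empty discs, looking for 14, 28 and 42 kDa. Lipidated scaffold can hide the dimer or trimer, so that control matters. A trimer that persists when discs are in excess, together with activity, would make a convincing slide.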